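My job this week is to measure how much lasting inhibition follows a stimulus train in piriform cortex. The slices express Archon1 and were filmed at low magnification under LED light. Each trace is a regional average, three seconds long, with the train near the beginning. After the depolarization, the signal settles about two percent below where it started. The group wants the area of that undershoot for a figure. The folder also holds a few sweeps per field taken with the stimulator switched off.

I should correct each field with its stimulator-off sweeps before integrating anything. LED-lit Archon1 tissue can dim by several percent in three seconds, enough to create this entire undershoot. It would be easy to trust the baseline because Archon1 is famously photostable, but that applies to single cells under red laser light. My averages include background fluorescence, which may be what fades. Evidence on both the size and the cause is limited, so these fields must supply the answer.

First I will confirm that the blank sweeps match the others in illumination and duration, and find their unfiltered loss as 100 × (F_start − F_end) / F_start. Setting one blank aside, I will average the rest and calculate (stimulated − mean blank) / resting fluorescence. The reserved blank then goes through the same calculation and should come out flat.

I will integrate both corrected traces over the same late window. If the undershoot is no larger than what remains in the reserved blank, I will tell the group that these recordings do not demonstrate a lasting hyperpolarization.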